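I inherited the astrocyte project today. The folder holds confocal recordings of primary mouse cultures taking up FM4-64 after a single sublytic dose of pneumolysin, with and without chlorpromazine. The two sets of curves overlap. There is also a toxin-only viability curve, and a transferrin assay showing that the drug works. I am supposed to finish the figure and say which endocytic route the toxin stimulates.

These traces rise whenever dye reaches more membrane, whether through vesicles or through a damaged cell surface. So overlapping curves could mean that the drug blocked one route while injury supplied extra signal. Chlorpromazine can make a tolerated pneumolysin dose cytotoxic, and its inhibition can vanish there. The evidence is narrow and the mechanism unproven, but neither control in my folder could reveal this, because neither contains both agents.

My first job is therefore to count propidium iodide-positive cells over total cells during the recording window, in vehicle, drug, toxin and combination dishes. I will repeat that down a toxin dilution series. I need a dose with clear stimulation, under about 5% positive cells, and no extra damage from chlorpromazine.

There I will divide each trace by its starting value, then divide toxin by vehicle and combination by drug alone, and compare curve areas within each experiment. I will cross-check with dynasore, monitoring damage again.

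For now, my legend can only say that chlorpromazine did not reduce uptake at this dose.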